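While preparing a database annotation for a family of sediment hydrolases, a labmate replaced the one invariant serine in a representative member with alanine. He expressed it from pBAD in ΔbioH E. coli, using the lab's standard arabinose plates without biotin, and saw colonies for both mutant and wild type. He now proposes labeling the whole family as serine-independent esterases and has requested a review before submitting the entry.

Inducing a mutant and taking growth to mean the residue is dispensable is common practice, but it fails when the product is needed in such tiny amounts. Plenty of a barely functional protein can cover a cell's biotin needs, so his colonies are compatible with an ordinary serine hydrolase. A wrong label would spread to every homolog annotated from this entry.

Before submission, he should compare mutant, wild type and vector on arabinose-free M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. A plate with biotin in place of avidin checks viability. The comparison is valid when the wild type grows and the vector cannot, with inducer added only to the extent the wild type requires.

If the mutant now fails, its earlier growth is consistent with a lost nucleophile, and the proposed label has no support. If it still grows, he should repress expression with glucose and verify the wild type again. Either way, a family-wide mechanistic claim should wait for a dilution series of the purified proteins.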